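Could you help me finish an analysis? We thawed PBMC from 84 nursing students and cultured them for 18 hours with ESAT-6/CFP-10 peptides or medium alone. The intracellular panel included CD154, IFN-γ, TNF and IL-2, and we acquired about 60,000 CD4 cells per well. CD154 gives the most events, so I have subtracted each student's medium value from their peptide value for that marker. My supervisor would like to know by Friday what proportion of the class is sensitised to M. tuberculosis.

Base that proportion on the cytokines. In thawed cells stimulated overnight, CD154 can have a high non-specific background. Subtraction leaves behind its counting noise and any non-specific activation caused by stimulation. Half or more of people negative by interferon-gamma release assay (IGRA) may then look positive, and the signal may barely change when they convert. The cytokines tend to start near zero and rise clearly.

1. Plot the raw medium-only frequency of all four markers to see your backgrounds.
2. Make a Boolean gate for CD4 cells expressing IFN-γ or TNF or IL-2. Cells that also express CD154 stay in it. Tabulate cells with CD154 alone separately.
3. Export positive and total CD4 counts for both wells from each student.
4. Compare the paired counts with MIMOSA, a Bayesian mixture model. Failing that, run a one-sided Fisher's exact test on each student's positive and negative counts, then apply Benjamini–Hochberg correction across students.
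5. Call a responder only when the false discovery rate is at most 0.01 and the peptide frequency is at least three times the medium frequency. Divide responders by evaluable students.
6. Restrict any memory or activation phenotyping to responders, since those proportions are not corrected for background.
7. Put known IGRA-negative and IGRA-positive donors from the same population through your protocol, ideally with samples spanning conversion, and see which readouts separate them. Medium wells cannot do this job. Nor can mycobacterial lysate, which cross-reacts with BCG and environmental mycobacteria.

That last check matters because the evidence on CD154 is thin and other labs' results are mixed. On Friday, explain that the strict rule misses weak responses, perhaps three in ten recent converters. Describe the CD154-only signal as being of unconfirmed specificity, since some of it could be real.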